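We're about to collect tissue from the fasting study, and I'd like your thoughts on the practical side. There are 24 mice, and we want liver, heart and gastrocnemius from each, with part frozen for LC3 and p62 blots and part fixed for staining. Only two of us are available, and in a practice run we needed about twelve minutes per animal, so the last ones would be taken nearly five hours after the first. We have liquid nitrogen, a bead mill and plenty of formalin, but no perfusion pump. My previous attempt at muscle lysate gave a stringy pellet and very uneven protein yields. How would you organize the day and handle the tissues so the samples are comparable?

I'd split collection over two days, with twelve mice each in the same 2.5-hour window and groups balanced across days. Alternate fed and fasted animals, and stagger food removal by twelve minutes so fasting durations match. If it must be one day, use the same staggering and alternation.

1. Prelabel everything. Have one person euthanize and dissect while the other freezes, fixes and records times.
2. Keep the order constant, taking liver, heart, then gastrocnemius, and aim to freeze everything within five minutes.
3. Sample the same liver lobe, rinse the heart in cold PBS and blot it, then freeze the apex and fix the base. Freeze one gastrocnemius and fix the other.
4. Immerse 3 to 4 mm slices in at least ten volumes of formalin for 24 hours, then move them to 70% ethanol. You don't need perfusion.

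The stringy pellet was probably connective tissue and poorly disrupted myofibrils. Trim the tendon, pulverize the whole muscle under liquid nitrogen to even out fiber types, and mill 20 to 30 mg with steel beads in 15 to 20 volumes of cold RIPA with inhibitors. Use two or three 30-second bursts, cooling between them. If yields remain uneven, add SDS to 2% and sonicate, which also recovers insoluble p62 and shears DNA. Try this on spare muscle first.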